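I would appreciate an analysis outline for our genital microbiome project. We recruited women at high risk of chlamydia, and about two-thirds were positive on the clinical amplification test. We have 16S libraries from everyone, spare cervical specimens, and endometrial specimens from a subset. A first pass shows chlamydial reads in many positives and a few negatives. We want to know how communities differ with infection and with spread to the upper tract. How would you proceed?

Your two-thirds prevalence stands out, because it means those few negatives with reads may well be infected. People usually discard such reads on the grounds that the diagnostic detects far fewer organisms. That advantage applies only to material that reaches the tube, and a different swab, another site or a low burden could defeat it.

Start by working out how many misses to expect. Among negatives, the infected share is p(1−Se)/[p(1−Se)+(1−p)Sp], using prevalence p, clinical sensitivity Se and specificity Sp. With 95% sensitivity and almost perfect specificity, yours is about 9%. Try other plausible sensitivities. If your share of negatives with reads falls in that range, misses are enough to explain it.

Before fixing the groups, verify that your database can assign all the C. trachomatis variants, as vaginal databases may not, and search every library. Comparable reads in blanks, or reads that follow heavily infected neighbors, would point back toward contamination.

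Then comes the decisive work. Make fresh extractions from the discordant women's spare cervical specimens and any endometrial ones, and run pathogen-specific qPCR in replicate. Add blanks and women negative by both methods. I expect most discordant women to confirm, but the evidence is slim and background positivity is uncertain. If your double negatives amplify similarly, distrust the confirmation.

Count confirmed women as infected, saving the old labels for a sensitivity analysis. Decide endometrial status separately. Anyone whose endometrial status stays unresolved belongs in the infection comparison but not in the analysis of spread.

Do not reverse a positive diagnosis for lack of reads, since sequencing can miss a third or more of chlamydial infections. Finally, plot read abundance against qPCR burden in infected women and look for a moderate positive rank correlation. When you write up, remember that DNA establishes neither viability nor why the diagnostic missed.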